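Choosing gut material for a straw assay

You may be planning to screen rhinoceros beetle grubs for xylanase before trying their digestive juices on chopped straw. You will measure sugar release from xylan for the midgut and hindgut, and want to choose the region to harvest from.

1. Cut segments open and empty them before grinding anything. Whole segments favor the midgut in adult *Odontotaenius disjunctus* eating oak, whereas contents favor the combined hindgut, so start with contents in grubs.
2. Extract both fluid and food particles, summing their activities per gram of grub, because fluid alone misses bound enzyme.
3. Measure walls separately, as grubs may differ. Wall plus contents should approximate intact segments from other grubs, showing that little was lost.
4. Harvest the region whose contents score highest, since that is the material you will use.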